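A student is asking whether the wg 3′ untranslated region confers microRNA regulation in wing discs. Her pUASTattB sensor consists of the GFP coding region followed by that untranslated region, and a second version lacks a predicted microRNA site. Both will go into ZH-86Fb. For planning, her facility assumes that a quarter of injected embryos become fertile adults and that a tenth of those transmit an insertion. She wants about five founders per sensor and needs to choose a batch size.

A founder must survive, breed and transmit an insertion. If N embryos are injected, a fraction s become fertile adults and a fraction t of those transmit, the expected number of founders is F = N × s × t.

Borrowing the facility's value of s assumes that the insert does no harm. That assumption can fail when pUASTattB encodes untagged Wg, Wnt2, Wnt4, Wnt6 or Wnt10. Basal hsp70 transcription probably supplies active ligand without Gal4, and s can approach zero. Raising N then achieves little, and an insulated backbone is the better starting choice. Experience with Wg is inconsistent across labs, so survival has to be checked for each such construct.

Here, the sensor's only protein product is GFP. The piece taken from wg is untranslated, so no amount of basal transcription can make Wingless from it. The ordinary vector and planning figures therefore apply.

Solving gives N = 5 / (0.25 × 0.10) = 200. She should inject 200 embryos per sensor in pUASTattB, record survival as usual and screen the progeny.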